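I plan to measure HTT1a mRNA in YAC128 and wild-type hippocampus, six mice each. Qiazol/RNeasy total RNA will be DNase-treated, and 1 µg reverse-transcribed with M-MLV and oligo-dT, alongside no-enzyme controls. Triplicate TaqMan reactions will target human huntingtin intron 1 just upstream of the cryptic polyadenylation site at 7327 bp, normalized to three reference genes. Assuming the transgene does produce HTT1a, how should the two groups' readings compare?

A misleading result with clean controls would have to come from genuine RNA carrying the same sequence, since the no-enzyme reactions reveal only DNA contamination. Unspliced human huntingtin pre-mRNA is the candidate, because it also contains intron 1.

To be counted, that RNA must be copied across the amplicon. Oligo-dT priming at the full-length transcript's tail would require reverse transcription through an enormous precursor, and intron 1 is normally removed long before that tail exists. Internal priming at A-rich intronic stretches is possible, but draws on a short-lived RNA pool. HTT1a, by contrast, has its poly(A) tail immediately downstream of the amplicon and should be copied efficiently. Precursor may contribute some signal, but is unlikely to dominate, and could not create signal in wild-type mice, which lack the human sequence.

YAC128 hippocampus should therefore give clear, reproducible amplification, while wild-type samples should be undetectable or at background, as should the no-enzyme controls. Reference genes should amplify similarly in both groups. The result is best reported as normalized expression in YAC128 and not detected in wild type, since a fold change against background is meaningless. The wild-type samples establish assay specificity and say nothing about transcripts from mouse Htt.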